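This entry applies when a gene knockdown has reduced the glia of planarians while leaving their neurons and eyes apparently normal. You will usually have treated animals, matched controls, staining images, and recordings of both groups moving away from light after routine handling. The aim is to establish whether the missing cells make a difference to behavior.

Measure phototaxis both before and after sustained overstimulation. Rested worms can perform almost normally without glia, so routine recordings may understate the defect.

1. Try the conditions in step 3 on spare controls, and soften them if phototaxis suffers. Equipment and species vary, and healthy animals must tolerate the treatment.
2. Exclude outside light, start both groups at the gradient's center, and film for five minutes. This supplies the baseline. If knockdowns already fail, further stimulation adds little.
3. Shake both groups in planarian water for 20 continuous minutes at 50 to 100 rpm on an orbital shaker, with a direct LED lamp 25 to 30 centimeters away. This is the essential step, since seconds of vibration cannot be assumed to load the nervous system equally. Match dishes and volumes, and check for warming, which would confound the result.
4. Film again promptly, without dark acclimation. Recovery time is unknown, so stagger batches to keep every transfer equally short.
5. Score positions each minute, with darker positions higher, to distinguish lateness from failure. Keep animals that never arrive, because they may be the most affected.
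6. Test each group's mean against the midpoint, which represents chance, using Bonferroni-corrected one-sample t-tests and omitting time zero. Compare the groups directly as well.
7. Calculate (knockdown after − knockdown before) − (control after − control before), allowing for repeated measurements and batches. A negative value indicates a deficit revealed by stimulation.
8. Retest some unstimulated worms to detect repetition effects, inspect speed and heading to separate movement from orientation, and confirm glial loss afterward.

The supporting evidence is narrow. Glia may clear transmitters and waste that accumulate during activity, but that explanation is untested, as are the shortest effective exposure and the separate roles of light and shaking. Partial depletion may have less effect, and a knockdown may also act through other tissues.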